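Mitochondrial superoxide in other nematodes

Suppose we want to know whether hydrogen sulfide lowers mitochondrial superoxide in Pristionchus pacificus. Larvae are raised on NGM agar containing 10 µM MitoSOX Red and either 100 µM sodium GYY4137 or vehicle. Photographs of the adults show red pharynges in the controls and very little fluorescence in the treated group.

Reporting superoxide suppression here could mistake a disabled probe for a biological effect. At these concentrations, GYY4137 can quench MitoSOX in the agar, leaving animals dim whatever their mitochondria are doing. The evidence is limited, so check without animals, on plates and in buffer containing xanthine and xanthine oxidase. Calculate (dye with donor − donor alone) / (dye with vehicle − vehicle alone). A value reliably below one indicates interference. Then pilot a separated protocol: treat without dye, wash three times in M9, and stain both groups on identical donor-free plates.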